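In blue-light activation of an aryl trifluoromethyl diazirine, a protein-labelling reagent, one deazaflavin photocatalyst converts less in 1:1 dimethyl sulfoxide (DMSO)/water than in phosphate-buffered saline (PBS). Conversion finishes within about 5 minutes in PBS but remains slightly incomplete after 15 in DMSO/water. Running every catalyst in 50% DMSO to dissolve a hydrophobic competitor therefore understates this deazaflavin's activity in buffer.

In DMSO/water, the illuminated deazaflavin oxidises DMSO to dimethyl sulfone and decomposes more than in PBS. The likely explanation is that this oxidation hastens catalyst loss and so lowers conversion, although losing the buffer or changing solvent polarity could also contribute.

For aqueous applications, test this deazaflavin in PBS. The 2% DMSO carried over from stocks still allows complete conversion. The exact catalyst matters, since some close relatives convert less than half of the diazirine.

1. To 1 mL of PBS at pH 7.4, add 10 µL each of 10 mM diazirine and 1 mM catalyst, both in DMSO.
2. Seal the vial, sparge with argon for 10 minutes and irradiate with a 30 W, 450 nm LED for 15 minutes. Include shorter times, because complete conversion hides differences.
3. Measure the remaining diazirine by ¹⁹F NMR against an internal standard, relative to a dark control.

Compare against a water-soluble iridium catalyst in PBS. Its hydrophobic counterpart shows no DMSO penalty and works best in 1:1 DMSO/water. You can run it there separately, but that won't rank it for aqueous use. Confirm your choice on protein, since the water-soluble iridium catalyst labels albumin more strongly than the deazaflavin does, even though both give complete conversion in PBS.

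The penalty isn't established for other deazaflavins, related photo-oxidants such as flavins, other probes, aerated samples or intermediate DMSO levels. For aqueous applications, keep DMSO at carryover levels anyway if everything dissolves. If you need a shared DMSO-rich solvent, first run the catalyst in both that solvent and PBS for 1, 2, 5 and 15 minutes, with dark controls. Shorten the exposure if both reactions are already complete at the first point. If the time courses match below full conversion, keep the shared solvent. If they differ in either direction, benchmark that catalyst in buffer.

When your real reaction will run in 50% DMSO, any penalty is part of the answer, so rank the catalysts in that solvent.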